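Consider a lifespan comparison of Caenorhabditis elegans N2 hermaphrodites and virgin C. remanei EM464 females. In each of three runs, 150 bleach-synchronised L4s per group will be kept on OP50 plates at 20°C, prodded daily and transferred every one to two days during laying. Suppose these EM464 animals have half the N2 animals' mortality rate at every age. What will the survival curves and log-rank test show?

What I actually score by prodding is failure to move, whatever its cause. Internal hatching could add N2 deaths that virgin females escape, so even with identical ageing I might see a small early gap. On OP50 at 20°C, though, that usually affects few animals and wouldn't produce a twofold difference at every age.

Could anything hide the difference? Virgin females may wander off the agar. Provided that I censor them, this mainly costs precision. With 300 deaths, the expected log-rank z is roughly ln 2 times the square root of 75, or about 6. Losing a third of the animals still leaves it near 5.

Halving mortality at every age halves the cumulative hazard, so EM464 survival is the square root of N2 survival. When 50% of N2 remain, about 71% of EM464 will be alive, and when 10% remain, about 32% will be.

I therefore expect the EM464 curve to lie above and to the right of N2's, with a clearly significant log-rank test in each run, typically at P well below 0.001. Because mortality climbs steeply with age, lifespan won't double. The median should shift by about one mortality doubling time, roughly two to four days.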